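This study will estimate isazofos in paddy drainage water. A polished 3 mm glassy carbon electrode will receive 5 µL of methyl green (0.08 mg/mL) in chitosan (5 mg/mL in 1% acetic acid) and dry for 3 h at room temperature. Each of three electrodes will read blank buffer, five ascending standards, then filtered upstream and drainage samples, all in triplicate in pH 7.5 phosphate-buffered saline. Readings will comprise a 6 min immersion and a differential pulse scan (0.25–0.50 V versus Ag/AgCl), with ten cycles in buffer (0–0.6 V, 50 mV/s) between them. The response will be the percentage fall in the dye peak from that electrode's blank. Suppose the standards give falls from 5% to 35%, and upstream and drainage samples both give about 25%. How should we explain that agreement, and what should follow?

Let's follow the film. Methyl green is a water-soluble cation, and chitosan provides neither a covalent anchor nor an opposite charge. Residual acetate encourages initial swelling, saline extracts dye, and pH 7.5 favours its slow conversion to the colourless carbinol. Scanning may consume more. Before the first sample, we have made eighteen readings, with 108 minutes of immersion and about 180 cleaning cycles. Any resulting loss counts as pesticide against our original blank, and ascending standards disguise it as calibration.

Can loss explain everything? Irreversible loss alone cannot take us from 35% back to 25%, so some suppression reverses, or the sample matrix changes the peak. But losing a quarter of the baseline over this treatment is quite plausible, and would give 25% in pesticide-free water. Shared organic matter or upstream contamination could also contribute, and this sequence cannot separate them.

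Our likeliest explanation is a depleted film giving both waters the same shifted baseline, so we cannot report equal isazofos or exclude a paddy contribution. We should run the whole sequence using only buffer, and recheck blank buffer on the used electrodes. Then we recalibrate and measure with a fresh film per reading, time-matched blanks, randomised order and spiked samples, confirming positives chromatographically.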